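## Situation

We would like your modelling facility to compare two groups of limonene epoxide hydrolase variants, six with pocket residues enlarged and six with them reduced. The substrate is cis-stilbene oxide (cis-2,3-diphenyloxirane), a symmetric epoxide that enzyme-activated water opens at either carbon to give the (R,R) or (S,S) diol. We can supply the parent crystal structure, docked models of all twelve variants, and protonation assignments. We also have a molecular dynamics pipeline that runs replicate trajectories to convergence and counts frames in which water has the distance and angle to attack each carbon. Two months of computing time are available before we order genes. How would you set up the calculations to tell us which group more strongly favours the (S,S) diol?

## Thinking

Your pipeline would give us a ratio of frames poised for attack at each carbon, whereas the diol ratio reflects how often each attack succeeds. To equate them, we need adequate sampling, correct product assignment, and an equal chance of reaction from either kind of poised frame.

Sampling seems covered by your converged replicates. Assignment is simple too, because attack inverts the carbon, so opening this meso epoxide at its R centre gives the (S,S) diol.

Equal reactivity looks safe at first, since the two carbons are chemically equivalent in solution. But they stop being equivalent in a chiral pocket. From what I know of this enzyme, one aspartate protonates the epoxide oxygen while another activates the water. As the ring opens, the attacked carbon flattens and the bulky phenyl groups move. A pocket can admit water equally well at both carbons yet obstruct one of those movements, or twist one phenyl so that it stabilises the developing charge poorly. An ordinary force field keeps the ring intact and never samples that cost. A difference of only 1.4 kcal/mol changes the product ratio tenfold.

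Might the error cancel between groups? I would not rely on that, because you are varying the room available for those very movements. The error could track enlarged versus reduced residues and reverse the comparison, however well the counts converge.

I would therefore spend the two months on QM/MM barriers for both openings in all twelve variants. Your dynamics would supply several representative starting poses for each, including flipped substrate orientations. The quantum region would contain the substrate, water and catalytic side chains, with the pocket free to relax. We would combine barriers with pose populations to get each variant's product ratio, then compare groups, declaring a winner only if the gap exceeds the variation among starting structures.

I am fairly confident that frame counts alone are unsafe here, though I cannot yet say which group will win. Base the gene order on the calculated transition state preferences.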